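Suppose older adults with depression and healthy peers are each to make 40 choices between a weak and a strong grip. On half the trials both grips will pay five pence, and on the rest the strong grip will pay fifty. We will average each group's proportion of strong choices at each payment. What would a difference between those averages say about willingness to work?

Let a fraction p always choose strong, while the others average m. The group mean is then p + (1 − p)m.

In some grip samples, depression roughly triples p. This raises the mean even with m unchanged, especially at low reward, where m is small. Because labs find different things, count p in your own groups, then compare both the full means and m at each payment.

Exclusion lowers a mean by p(1 − m), so it can itself create a patient deficit at high reward. If p is large or unequal, or the estimates shift, report both comparisons and call such a deficit provisional.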